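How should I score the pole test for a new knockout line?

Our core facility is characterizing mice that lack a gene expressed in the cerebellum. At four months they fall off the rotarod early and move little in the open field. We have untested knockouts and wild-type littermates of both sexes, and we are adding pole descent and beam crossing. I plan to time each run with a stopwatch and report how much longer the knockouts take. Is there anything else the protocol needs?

A descent time arises from hesitating, turning, gripping and braking. Trouble starting adds seconds, while sliding or hurrying off a height may remove them, so your knockouts could finish first. Among Huntington's models, BACHD mice can beat controls on pole and beam from 2 to 12 months despite rotarod deficits. Young N171-82Q mice also descend quickly, although males become slow by about 14 weeks. Parkinsonian mice tend to be slow.

The fast pattern comes from one laboratory, reports elsewhere are mixed, and its causes are untested. Your line needs its own check.

1. Pilot your apparatus at the intended age, predict the direction for each task from that, and use two-sided tests.
2. Place each mouse head-up on a rough rod, 15 mm wide and 80 cm long. Train one day and test the next, with five trials at least 30 minutes apart.
3. Film everything. Score starting latency, turning time and total time separately, and count slides, falls and beam slips. This step matters most, because a stopwatch gives a slide the same credit as a skilled descent.
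4. If you average the four shortest trials, you may be selecting slides. Also analyze controlled descents alone, and report exclusions by genotype.
5. Repeat the comparison using only knockouts within two standard deviations of mean wild-type weight.
6. Compare the times with rotarod performance, slips, climbing frequency and grip strength divided by body weight. A quicker finish with more errors should never be reported as better coordination.

If you later test a treatment, choose your primary endpoint from the measures in step 6, and define rescue as movement toward wild-type values. For 80% power at a two-sided alpha of 0.05, allow about n = 16σ²/(fΔ)² mice per group, where σ is the pilot standard deviation, Δ is the genotype gap and f is the fraction rescued. Estimate these for each sex.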